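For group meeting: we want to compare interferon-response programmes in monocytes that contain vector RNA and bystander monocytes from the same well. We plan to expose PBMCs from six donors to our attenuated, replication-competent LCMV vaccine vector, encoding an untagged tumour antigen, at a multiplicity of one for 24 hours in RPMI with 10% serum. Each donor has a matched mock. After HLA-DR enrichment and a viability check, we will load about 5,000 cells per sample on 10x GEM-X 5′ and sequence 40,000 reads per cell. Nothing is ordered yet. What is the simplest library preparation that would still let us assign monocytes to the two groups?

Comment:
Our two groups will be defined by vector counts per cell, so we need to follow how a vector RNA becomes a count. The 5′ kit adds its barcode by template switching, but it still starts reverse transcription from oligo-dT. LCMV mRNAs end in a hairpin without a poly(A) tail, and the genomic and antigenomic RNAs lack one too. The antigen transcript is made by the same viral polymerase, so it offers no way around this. But does lacking a tail actually keep these RNAs out of the library? Oligo-dT can also prime within a transcript, so we cannot assume that it does. No argument from RNA structure will give us the yield, which has been measured experimentally for only a couple of arenavirus vectors. With the unchanged 5′ kit, about a third of monocytes tend to show vector RNA after a day in culture at this multiplicity, while lymphocytes rarely do. Why capture works so well is unsettled.

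We will therefore order the ordinary kit, with no extra primers, and align to a human reference extended with the four viral genes and our antigen. Monocytes with vector counts will form one group and the rest the other, accepting some risk of missed positives. In the first donor, we will confirm that the mock is blank and that monocyte signal stands clear of lymphocytes and empty droplets in the exposed sample.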